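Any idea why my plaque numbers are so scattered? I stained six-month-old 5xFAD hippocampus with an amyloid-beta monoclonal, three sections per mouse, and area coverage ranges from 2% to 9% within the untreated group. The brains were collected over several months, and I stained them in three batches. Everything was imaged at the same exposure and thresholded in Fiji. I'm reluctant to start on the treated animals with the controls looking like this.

My best bet is staining variation between batches, which a fixed exposure and threshold turn into differences in area. Plot each mouse's coverage by batch, sex and collection date first, and check whether its three sections agree.

1. If values cluster by batch, the staining is responsible. Restain together with one antibody mix and identical retrieval, timing any formic acid step closely.
2. If they split by sex, the variation is probably real, since female 5xFAD mice usually carry more amyloid. Balance the groups and include sex in the analysis. Check zygosity and transgenic parent too.
3. If sections from one mouse disagree, suspect sampling. The subiculum is heavily loaded, so outline it separately and use five or six evenly spaced sections at matched levels.
4. If values track collection date, check fixation and storage times. Standardized retrieval may reduce the difference.

Also overlay the masks on your highest and lowest images. Some amyloid-beta antibodies, including 6E10, detect APP in neurons, which can get counted as plaque. Subtract background and apply one size filter throughout.

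Before using the treated tissue, restain spare sections from the extreme mice together, adding Thioflavin S on adjacent sections. If the gap persists, it is probably biological, and a twofold spread is unsurprising. Then run the study blinded, with both groups and a reference brain in every batch, and analyze one mean per mouse.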